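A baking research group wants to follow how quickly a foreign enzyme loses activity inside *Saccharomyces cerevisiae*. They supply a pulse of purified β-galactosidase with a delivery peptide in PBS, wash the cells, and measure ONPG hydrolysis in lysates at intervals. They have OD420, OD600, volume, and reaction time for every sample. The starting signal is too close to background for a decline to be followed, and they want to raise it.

Deliver the enzyme with Xfect into intact cells, and seek the extra signal by changing the buffer and harvest time. The reason follows from how the reading arises.

Yellow product accumulates in proportion to active enzyme per cell, the quantity of cells, and time. Dividing out the last two gives:

A = OD420/(minutes × assay volume in mL × OD600).

A standard curve converts this to enzyme activity. That activity is the sum of surface and interior contributions. Once the surface term is removed, what remains is the amount delivered multiplied by the activity of each molecule.

If the wall limited delivery, stripping it would increase that amount. Yet with Xfect, intact cells acquire about as much of this 465 kDa enzyme as spheroplasts, by an unknown route. Delivery depends much more on buffer, and also on growth phase. In *Candida utilis*, favorable choices of both raise activity between twofold and threefold. Because buffer might also alter the activity of each molecule, free enzyme must be measured too. The procedure follows from these terms.

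1. Grow YPD cultures to early log, below OD600 1, and to mid-log.
2. Split each between PBS and salt-free 10 mM MES, pH 6.0, washing and adjusting to about 4 × 10⁷ cells/mL.
3. Let 4–5 µg of enzyme per reaction bind Xfect for 30 minutes at room temperature. Omit peptide from matched controls.
4. Expose cells for an hour at 30°C, wash in PBS, and allow 30 minutes in YPD at 30°C before further growth.
5. Remove the surface term with 1% trypsin in PBS for five minutes at 37°C, then wash, lyse, and determine A.
6. Assay free enzyme in each buffer before choosing the best condition.
7. Verify entry in separate cells by a brief rinse in 50 mM citrate, pH 4.0, immediate return to PBS, and imaging with a permeant fluorogenic substrate. Interior fluorescence should persist, although it could be endosomal.

The evidence extends to one reagent and one strain per species. MES is only a starting point in baker's yeast, so let this comparison decide.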